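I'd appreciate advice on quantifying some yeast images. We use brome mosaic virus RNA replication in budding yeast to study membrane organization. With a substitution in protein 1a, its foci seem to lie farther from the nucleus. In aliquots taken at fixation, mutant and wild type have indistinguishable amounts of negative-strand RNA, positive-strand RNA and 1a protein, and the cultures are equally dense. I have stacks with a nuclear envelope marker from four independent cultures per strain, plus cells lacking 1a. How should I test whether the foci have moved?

Viral proteins can change their apparent distribution simply because less RNA is being copied. That matters when a mutant is partly defective, and calls for comparison with unrelated mutants weakened to the same degree. Your strains contain the same amounts of both RNA strands and of 1a at fixation, so wild type is already the appropriate control. Go ahead with the images you have.

Hide the strain labels, use the cells lacking 1a to define background, and apply one detection threshold throughout. Sample positive cells randomly. Find the shortest three-dimensional distance from each focus to the nuclear envelope and take the median for each cell. Keep the number of foci as its own measurement. Average the cell values within each culture, then report the difference between strains with a confidence interval, treating cultures as the replicates.

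A reproducible increase supports the conclusion that the substitution redistributes 1a. Viral protein localization has not always agreed from one lab to another, so plot the cultures individually and check that no single preparation drives your result.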